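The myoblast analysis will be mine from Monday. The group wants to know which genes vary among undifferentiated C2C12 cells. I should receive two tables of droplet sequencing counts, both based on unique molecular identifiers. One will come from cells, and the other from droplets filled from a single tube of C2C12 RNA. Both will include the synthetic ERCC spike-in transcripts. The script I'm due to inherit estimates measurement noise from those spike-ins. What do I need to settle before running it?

The script assumes that spike-ins and genes are equally noisy. In some droplet controls made from one RNA solution, that is false: the genes are almost Poisson, with variance equal to the mean once droplet totals are allowed for, while the spike-ins scatter more, sometimes much more. If ours behave that way, the script will write off real variation as measurement error. The picture isn't the same in every lab, so I need to look at our single-tube droplets first.

Totals matter most. A droplet that yields more molecules yields more of everything, and that accounts for most of the apparent surplus in raw control variance. I'll therefore begin by adding up the mouse gene counts in each of the n droplets to get N_i.

Next, for every gene and spike-in with counts k_i, I'll work out its overall share, M = Σk_i/ΣN_i, and its weighted variance, V = ΣN_i(k_i/N_i − M)²/(n − 1). Pure counting noise puts V/M near 1. I'll plot that ratio against mean count, μ, so that I compare spike-ins with equally abundant genes.

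Should both groups hover around 1, my baseline is V = M and the spike-ins can stay. Should only the spike-ins sit high, I remove them and keep that baseline. A slight lift in genes above about 0.1% of all counts wouldn't surprise me. Should the genes climb clearly, I fit V/M = 1 + φμ to them alone, where φ captures the additional noise.

Then I'll compute the same ratio in the myoblasts. Purified RNA can't show noise from breaking cells open, and it is unsettled how well a Poisson baseline picks out biological variation, so I want to see which candidates survive a higher bar. My first try will be 1 + 0.01μ or my fitted curve, whichever is greater. Genes clearly above it will head the list, ranked by V/M.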